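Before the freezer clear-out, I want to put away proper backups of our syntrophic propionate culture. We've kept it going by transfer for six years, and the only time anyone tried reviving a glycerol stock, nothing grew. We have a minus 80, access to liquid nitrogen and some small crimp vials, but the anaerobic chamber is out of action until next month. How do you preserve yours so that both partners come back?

I'd freeze the whole culture as a concentrated suspension in 5% DMSO and store it in liquid nitrogen vapour, with duplicates at minus 80. Syringes and a gassing line are enough. The old stock may have failed through oxygen exposure, too few cells or too short a wait.

1. Flush stoppered vials with N2/CO2 and autoclave them. Prepare sterile, anoxic 10% DMSO in reduced medium.
2. Take a culture still consuming propionate and concentrate it about tenfold by settling or centrifuging in sealed tubes. Keep the flocs, which hold both partners.
3. Mix it 1:1 with the DMSO medium using flushed syringes, and fill at least ten vials no more than a third full.
4. Freeze them in an insulated box at minus 80 overnight. Never submerge crimp vials in liquid nitrogen, as they can leak and burst on warming. Butyl seals poorly when frozen, so use cryorated containers for long-term nitrogen storage.
5. Thaw quickly and inoculate at 2 to 5% into reduced medium with 5 to 10 mM propionate, keeping DMSO carryover low.

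Make a second set in 15% glycerol, since strains differ in tolerance, although it can feed fermenters on revival. Allow three months, and confirm both propionate loss and methane. If recovery stalls, adding an active hydrogenotrophic methanogen may rescue it.

Keep transferring, and hold a bottle at 4 °C, until a test vial has revived.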